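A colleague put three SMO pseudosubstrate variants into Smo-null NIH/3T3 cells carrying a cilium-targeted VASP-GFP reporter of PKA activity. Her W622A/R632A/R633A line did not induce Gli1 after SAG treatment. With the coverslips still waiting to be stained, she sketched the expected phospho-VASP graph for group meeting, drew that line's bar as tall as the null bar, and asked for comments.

The tall bar belongs to W622A/R632A/R633A, a mutant that can suppress this reporter even though it cannot induce Gli1. Redraw it low, near wild type, because the sketch could be off by the whole gap between null and rescued cells. For weakened suppression, add A635S, which is designed to turn the pseudosubstrate into a substrate. Predict and measure phospho-VASP and Gli1 separately for every variant. Results differ between labs, so stain null, wild-type and A635S cells alongside the variants to check the pattern.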